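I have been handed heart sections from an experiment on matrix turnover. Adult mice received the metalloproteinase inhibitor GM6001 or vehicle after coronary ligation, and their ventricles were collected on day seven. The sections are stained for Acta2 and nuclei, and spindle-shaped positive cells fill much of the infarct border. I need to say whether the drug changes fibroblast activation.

Can I count Acta2+ cells for this? In resected adult zebrafish hearts I could not. Their fibroblasts induce postnb and fn1a/b with no detectable acta2 rise, and the extra interstitial Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter, so even "myofibroblast-like" would mislead.

These sections come from adult mice, however, whose cardiac fibroblasts do induce Acta2 after injury. The usual reading applies. I will exclude vessel walls, count interstitial Acta2+ cells per unit area in matched border regions, and compare drug with vehicle, treating each mouse as one replicate.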